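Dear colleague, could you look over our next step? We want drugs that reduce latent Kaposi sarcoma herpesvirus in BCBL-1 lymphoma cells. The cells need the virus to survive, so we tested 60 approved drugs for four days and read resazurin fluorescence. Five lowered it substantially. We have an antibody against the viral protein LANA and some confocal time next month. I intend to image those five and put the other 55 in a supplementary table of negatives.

Please image all 60. Choosing by resazurin would exclude any drug that reduces the virus while leaving the cells growing.

Each cell carries dozens of viral episomes. Needing the virus does not mean needing every copy, so a substantial loss could go unnoticed over four days. A similar gap occurs in leukocytes transformed by the parasite Theileria, where load can fall markedly while growth continues. The evidence there is narrow, and I cannot say whether any of your drugs behave that way. This plan will tell you.

1. Treat cells with each drug and with vehicle, at your original dose and duration. Include a control known to reduce episomes if you have one. Add a later sample, since episome loss may require several divisions.
2. Stain with DAPI and your LANA antibody, and collect stacks through whole nuclei. LANA dots give an estimate of episome number.
3. Count cells per well and dots per nucleus. Start with at least 50 cells per condition in each of three experiments. Avoid relying on the fraction of LANA-positive cells, since a cell that has lost half its dots remains positive.
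4. Express viral reduction as 1 − (treated dots per cell / vehicle dots per cell). Graph this against cell number as a fraction of vehicle.
5. Select drugs whose reduction lies more than three standard deviations from the vehicle replicates, whatever their effect on growth.
6. Use cell number to describe those hits. Normal numbers indicate a drug that spares the host. If cells and dots both decline, test toxicity in a virus-negative B-cell line. Your current five could be ordinary cytotoxic drugs.
7. Confirm at lower doses and in another infected line, such as BC-3. Measure viral genomes per cell by qPCR, because a drug could remove LANA staining without removing viral DNA.

Until then, head the supplementary table "No effect on cell viability; effect on viral load not measured." Even a confirmed hit will establish only a lower load in culture.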